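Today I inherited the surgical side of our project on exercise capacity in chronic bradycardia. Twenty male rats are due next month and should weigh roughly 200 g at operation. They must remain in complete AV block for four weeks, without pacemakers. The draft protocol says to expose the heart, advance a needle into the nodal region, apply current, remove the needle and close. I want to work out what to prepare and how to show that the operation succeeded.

The detail that stops me is that the needle is energized inside a heart that must keep working after it comes out. Muscle sticks to the hot metal and tears during removal, and I could lose around half the animals to hemorrhage. Since surface coagulation can reach the node, I will amend the protocol to omit the puncture.

I cannot substitute just any blunt electrode. The target lies right beside the aorta, and a 2 mm tip usually touches that vessel and kills the animal. My sequence will be as follows.

1. I will cut about 3 cm of straight 0.8 mm wire, polish one end smooth and round, and fasten it to the pencil with insulating tape.
2. Using our approved anesthesia, ventilation and pain relief, I will open the right chest between ribs three and four.
3. I will draw back the right auricle with a pointed cotton swab, since forceps and sutures can slip or draw blood.
4. I will identify the fat pad between the auricle and aortic root. The tip should lie gently on the muscle between pad and aorta, neither entering the tissue nor brushing the vessel.
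5. I will deliver 20 W for 5 seconds in coagulation mode and look for P waves unrelated to a slow, steady escape rhythm. Without block at one minute, I get one more attempt.
6. I will stay with each rat for two hours, when death or returning conduction is most likely.
7. I will take five-minute ECGs on days 7, 14 and 28, then compare nodal fibrosis with unpowered shams by trichrome staining. I expect ejection fraction to fall.

This approach rests on limited evidence, and some labs do succeed with needles. I will try a few rats on our generator first and score four-week block against every operation. Short ECGs could miss intermittent conduction, and I cannot assume stability beyond that month.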